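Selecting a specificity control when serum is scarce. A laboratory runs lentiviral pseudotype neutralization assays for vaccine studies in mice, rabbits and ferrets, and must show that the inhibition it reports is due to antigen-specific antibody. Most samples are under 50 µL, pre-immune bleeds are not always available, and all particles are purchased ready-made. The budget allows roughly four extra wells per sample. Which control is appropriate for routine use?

Use particles bearing an unrelated envelope, usually VSV-G, with the same lentiviral backbone and reporter, ideally from the same supplier. This reveals toxicity and inhibition of the vector or reporter without needing a pre-immune bleed.

Ferret sera can inhibit VSV-G nonspecifically even after heating and receptor-destroying enzyme treatment, making good samples fail. For ferrets, start with RdPro, a modified RD114 envelope, if you can buy it. How often this inhibition occurs is uncertain, so first check that your chosen control stays near 100% across dilutions of a few sera from each species. If VSV-G is inhibited and is your only option, judge specificity using negative sera against the target.

Spend the four wells on the two lowest test dilutions in duplicate, where nonspecific effects are strongest. At 1:40 and 1:120, with 50 µL of diluted serum per well, that takes under 4 µL. Heat sera at 56°C for 30 minutes because VSV-G is complement sensitive, and dilute the control particles to give a signal similar to the test particles. Set the acceptance rule before testing study samples, for example less than 50% control inhibition, with failures retitrated and accepted only if the target ID50 is at least threefold higher.

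Other controls suit particular situations:

- Amphotropic MLV envelope is better if the vaccine contains or encodes VSV-G.
- Pre-immune or placebo sera establish background against the target itself, so include a species-matched negative pool on each plate, alongside a known positive.
- IgG depletion or antigen adsorption is worthwhile for a few pivotal or surprising samples, since these directly test whether antibody is responsible and whether it is antigen specific, respectively.

An unrelated envelope alone shows only that inhibition is envelope specific. Combined with negative placebo sera and adsorption of a representative subset, it supports the full claim.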